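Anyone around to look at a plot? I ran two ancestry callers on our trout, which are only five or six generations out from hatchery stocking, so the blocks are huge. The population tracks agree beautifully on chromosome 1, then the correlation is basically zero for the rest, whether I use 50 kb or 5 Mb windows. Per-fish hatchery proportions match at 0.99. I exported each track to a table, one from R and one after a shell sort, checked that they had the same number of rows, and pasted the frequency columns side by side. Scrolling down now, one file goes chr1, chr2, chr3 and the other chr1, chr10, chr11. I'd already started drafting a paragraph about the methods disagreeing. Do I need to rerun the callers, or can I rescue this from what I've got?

You can rescue this without rerunning the callers. Your tables have different chromosome orders, one numeric and one alphabetical, so after chr1 you've been comparing unrelated positions. That explains why window size makes no difference and why the per-fish proportions still agree.

Go back to the two exported tables and join on coordinates. In R, use merge(a, b, by = c("chrom", "start", "end")), substituting your column names. Check that those keys are unique in each table and that the joined table has the same number of rows as the originals. If rows disappear, look for zero-based versus one-based starts or different chromosome names. If the callers used different intervals, average both onto one window grid first. Rebuild the 5 Mb windows too if you made them from the pasted table.

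Then recompute the correlation for each chromosome and overlay the tracks. With blocks this large, I'd expect the rest to look much like chr1, with small differences around tract boundaries. If a chromosome still disagrees, check that the shell sort ordered positions numerically before any windowing, then look at marker coverage and, in trout, duplicated regions that map poorly.

Shelve the paragraph about the methods disagreeing, and redo anything else that used the pasted table.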